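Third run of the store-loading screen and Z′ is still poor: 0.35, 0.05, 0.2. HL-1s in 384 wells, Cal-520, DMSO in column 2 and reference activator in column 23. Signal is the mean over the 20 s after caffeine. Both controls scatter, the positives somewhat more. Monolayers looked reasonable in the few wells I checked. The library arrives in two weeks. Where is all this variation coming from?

My first suspect is the caffeine addition. Small differences in mixing change the response's timing and size, and a fast jet lifts HL-1s. Your 20 s mean then adds variation in decay and spontaneous beating. Uneven cell density or dye loading comes next, followed by edge effects, since both control columns are near the edge.

Overlay the existing control traces first. Variable onset points to delivery, sudden drops to detachment, and scattered baselines to cells or loading. Recalculate Z′ using peak ΔF/F0, and plot it alongside each well's response by row. The same bad positions across runs suggest tips, while worse outer rows suggest evaporation or temperature.

If your activator is CDN1163, compare half-decay times too. It can markedly slow the caffeine decay in HL-1s, which inflates a 20 s mean and could add scatter to your positives. Score the library on peak relative to DMSO, even if that window is smaller, and flag slow decays separately.

Then run a whole plate of alternating DMSO and activator columns. Try adding 12.5 µL of 40 mM caffeine to 37.5 µL at around 20 µL/s, with everything at the same temperature, and inspect the worst wells afterward. If position matters, rest freshly seeded plates for 30 minutes at room temperature and drop the outer two rows and columns. Make sure the activator is on its plateau for peak response and fully dissolved.

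Include some 1 µM thapsigargin wells too. If they separate cleanly and your control CVs are below 10%, the activator's window is simply too small. In that case, screen in duplicate, rank by robust plate-based scores and confirm with concentration curves.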